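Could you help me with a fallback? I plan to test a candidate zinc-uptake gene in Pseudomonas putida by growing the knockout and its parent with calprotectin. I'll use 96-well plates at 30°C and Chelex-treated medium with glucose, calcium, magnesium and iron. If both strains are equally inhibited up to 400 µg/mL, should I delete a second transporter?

Look first at how much your defined medium leaves out. Cells with plenty of fuel can still lack something that they need to show what they can do. Isolated mouse muscle stretched in a glucose and amino acid buffer can show no rise in protein synthesis, yet responds in complete medium, possibly because it is better nourished.

Your candidate shortage is manganese, which Chelex removes and calprotectin binds along with zinc. If it restricts both strains, the parent's better zinc uptake buys nothing, and you could infer redundancy where none exists. This can happen in Acinetobacter, though reports disagree, and in your organism it is only a suspicion.

Before deleting anything else, confirm that both strains tolerate 25 µM MnCl₂. Then run the whole titration at that final concentration with no added zinc. Your top dose binds about 17 µM manganese, so some will remain available. If the defect was masked, the knockout should now fall behind, and adding 25 µM zinc should close the gap.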